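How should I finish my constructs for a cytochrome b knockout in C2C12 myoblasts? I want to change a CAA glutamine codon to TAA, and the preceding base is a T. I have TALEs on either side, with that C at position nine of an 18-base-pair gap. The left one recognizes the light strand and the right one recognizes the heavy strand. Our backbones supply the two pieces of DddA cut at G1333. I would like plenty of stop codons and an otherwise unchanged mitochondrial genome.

Put G1333-C on your right TALE and G1333-N on your left. Your cytosine is on the coding strand, which here is the light strand, and the C-terminal piece belongs on the TALE recognizing the other strand. An arbitrary assignment can make a good site edit poorly. Few light-strand targets have been checked, so run the reverse arrangement too.

Next, compare genome-wide C-to-T changes with untreated cells. If they are raised, reduce expression with a hammerhead ribozyme before the polyadenylation signal, a T2A join between monomers, or both. This can restore roughly background levels, though on-target editing may fall.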